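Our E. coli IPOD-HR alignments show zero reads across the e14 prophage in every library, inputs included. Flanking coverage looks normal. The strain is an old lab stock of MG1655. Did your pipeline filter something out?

Most likely your stock has lost e14. This roughly 15 kb defective prophage can excise from its site in icd, especially during the SOS response, and its loss is well known in laboratory K-12 strains. The inputs are the main clue: they sample DNA regardless of protein occupancy, so an empty region with normal flanks points to a deletion. I can't see your run's settings here, but ordinary quality or repeat filters would not erase all of e14, because most of it maps uniquely.

You can settle it with these checks, quickest first:

- Inspect the gap in an input alignment, at about 1.20 Mb. Excision should give edges near the annotated e14 ends and, with paired reads, mates that map about 15 kb too far apart. Split reads may be scarce because the end of icd is duplicated across the element.
- Align one raw input FASTQ to an unmasked MG1655 reference, U00096.3, with no filtering. If e14 stays empty, the pipeline is cleared. If reads appear, look for a masked reference or an exclusion list, correct it and rerun.
- Run colony PCR with primers outside both ends, beyond the duplicated icd sequence, plus a separate pair inside e14. A short junction product with no internal product confirms loss. Include a known e14-positive strain, and Sanger sequence the junction.

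If it is deleted, your data remain usable. Mask the interval as missing before normalisation and domain calling, or realign to a corrected reference, and disregard calls touching its edges. Record the genotype and exclude e14 from comparisons with published tracks, so that absence isn't read as lost occupancy.

You only need a fresh stock if e14 genes such as mcrA, lit or pinE matter to you, or if you need an exact match to another strain. Old stocks often carry other changes too, so run breseq on the input reads you already have, and test your earliest freezer vial before ordering a replacement.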